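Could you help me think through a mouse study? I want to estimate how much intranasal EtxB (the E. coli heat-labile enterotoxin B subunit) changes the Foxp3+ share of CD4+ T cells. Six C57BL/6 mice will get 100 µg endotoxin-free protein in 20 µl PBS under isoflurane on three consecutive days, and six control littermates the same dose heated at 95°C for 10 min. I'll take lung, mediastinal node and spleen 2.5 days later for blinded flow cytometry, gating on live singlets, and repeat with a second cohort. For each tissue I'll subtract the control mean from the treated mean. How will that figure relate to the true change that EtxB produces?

I'm looking at a subtraction that gives the effect of native EtxB minus the effect of heated EtxB, so I first need to know whether the heated material does anything. EtxB acts mainly by binding GM1 as a pentamer, and that pentamer is unusually stable. If it survived heating or reassembled afterwards, the controls would be partly treated and the difference would shrink. However, it comes apart at roughly 70 to 85°C, so ten minutes at 95°C is comfortably enough. Its subunits can reassemble after acid dissociation, but prolonged heating at 5 mg/ml should favour misfolding and aggregation. A small active remainder could matter if 100 µg were far above a saturating dose, but I have no particular reason to expect enough to survive. A GM1-binding ELISA on the cooled material would confirm this cheaply.

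I also wonder whether denatured protein could shift the Foxp3 share simply by being a foreign antigen in the airway. To move that share by even one percentage point, it would have to expand or recruit a substantial number of cells. Naive T cells specific for one protein are very rare, roughly one in ten thousand or fewer, and sampling comes only about four and a half days after the first dose. Without endotoxin or GM1 binding to drive the response, I expect little change. Anaesthesia, fluid volume and protein load are shared by both groups.

I therefore expect your treated-minus-control figure to be a fair estimate of the true change, in percentage points of CD4+ T cells, with sampling error but no substantial bias in either direction. It applies to each tissue at this dose and time, and it describes the Foxp3+ share, which need not track absolute Treg numbers.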